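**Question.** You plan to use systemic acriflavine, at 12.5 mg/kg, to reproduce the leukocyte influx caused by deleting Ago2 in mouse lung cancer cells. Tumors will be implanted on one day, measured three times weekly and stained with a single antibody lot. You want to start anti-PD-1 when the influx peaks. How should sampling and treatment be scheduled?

**Model answer.** Variation between staining lots is a familiar worry in time courses, but only one lot is used. The schedule, however, assumes that dosing an entire animal triggers the same events as editing its tumor. When the cells being recruited are dosed too, those events may weaken or reverse. Here there may be no leukocyte peak, and anti-PD-1 could be started in a trough.

Acriflavine can equal deletion's growth effect and pass target and weight controls while halving leukocytes and acting independently of T and B cells. Deletion roughly triples leukocytes and requires adaptive immunity. Toxicity is a possible, unconfirmed cause, and mixed findings elsewhere make a local check necessary.

Schedule CD45+ counts per milligram around day five, when size differences confound less, and then later. Include drug, vehicle, knockout and wild-type groups, and follow their growth in normal and Rag2-deficient hosts. Set an anti-PD-1 date only if the drug raises infiltration and shares the knockout's immune dependence. Otherwise, evaluate another compound first.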